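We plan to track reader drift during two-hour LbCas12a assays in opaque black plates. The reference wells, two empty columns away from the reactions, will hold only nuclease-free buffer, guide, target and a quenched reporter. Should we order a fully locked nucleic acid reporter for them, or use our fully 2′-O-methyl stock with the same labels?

Light from neighbouring wells is the common concern, but your opaque plates and spacing deal with it. The plan does resemble those in which "resistant" is read as "untouchable", so that leftover activity lifts a supposedly fixed baseline. Activated LbCas12a can do this to fully 2′-O-methyl or phosphorothioate reporters, while locked nucleic acid throughout withstands it. The evidence across labs is mixed, so check any control that will share a well with the enzyme.

That problem requires a nuclease, however, and your reference wells contain none. Guide and target cannot cut the reporter by themselves, so stronger protection would buy you nothing. Use the 2′-O-methyl stock, read it at the same settings and times as the reactions, and follow drift relative to its starting value.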